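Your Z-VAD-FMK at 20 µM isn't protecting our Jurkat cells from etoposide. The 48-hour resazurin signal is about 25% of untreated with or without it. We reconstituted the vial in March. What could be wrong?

Most likely the inhibitor is working, but resazurin can't show it. Etoposide arrests division, and Z-VAD-FMK prevents neither that nor mitochondrial damage. In order of likelihood:

1. The endpoint hides protection. Measure annexin V/PI or PARP cleavage at about 6 and 16 hours, including an inhibitor-only control.
2. Inhibition is incomplete or fades. Pretreat for an hour at 50 µM, match DMSO across wells, and replenish daily in longer runs.
3. The stock has deteriorated through moisture or repeated thawing. Reconstitute fresh material in dry DMSO and store single-use aliquots at −20 °C.

To check the vial, give cells 1 µM staurosporine for four hours, with and without pretreatment. If caspase-3/7 activity is blocked, your stock works. Otherwise, replace it or try 10 to 20 µM Q-VD-OPh, which is more stable.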